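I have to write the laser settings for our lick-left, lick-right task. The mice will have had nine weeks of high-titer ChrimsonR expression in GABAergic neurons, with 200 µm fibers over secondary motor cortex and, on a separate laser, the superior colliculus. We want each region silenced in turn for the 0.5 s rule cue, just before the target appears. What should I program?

The silence needs a sharp ending as well as depth. I can't get that ending from component time constants, because an inhibited circuit may take far longer to restart than they predict. If I overdrive either region, it could still be down when the target appears, and I'd mistake trouble processing the target for trouble reading the rule.

Cortex silenced this way can need only 10 Hz, with 2 ms pulses at 2 mW, and faster trains can spill into the next epoch. The reason is unknown. I'll start there for cortex, but at 20 Hz for the colliculus, which slower trains silence only partly. As the evidence is slim, I'll bracket both values in awake optrode recordings at nine weeks. Each laser then gets the lowest rate that gives nearly complete suppression with prompt recovery.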